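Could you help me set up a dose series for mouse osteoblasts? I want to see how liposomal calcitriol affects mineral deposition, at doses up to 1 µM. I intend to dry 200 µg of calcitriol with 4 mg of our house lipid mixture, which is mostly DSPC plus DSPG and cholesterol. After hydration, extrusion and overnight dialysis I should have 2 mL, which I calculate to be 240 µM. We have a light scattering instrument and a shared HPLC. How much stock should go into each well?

Change the main lipid to DOPC before you make anything, unless you need a rigid membrane. Your 240 µM assumes that all the drug stays with the vesicles, but DSPC with cholesterol retains only about 2% after extrusion and dialysis. Your 1 µM wells would receive around 20 nM. Unsaturated DOPC retains about 60%, whereas exchanging DSPG for cationic DPTAP would gain you nothing.

1. Forecast the stock in µM as 2.4 × µg of calcitriol added × fraction retained / final mL. Your recipe gives about 5 µM with DSPC and 145 µM with DOPC.

2. Check that the top dose fits. To reach 1 µM, the DSPC stock would make up about a fifth of the culture volume and bring roughly 0.4 mg/mL of lipid. The DOPC stock needs only about 7 µL per mL. Confirm that your osteoblasts tolerate whichever you use.

3. Keep one aliquot before extrusion and another after dialysis, and quantify calcitriol and lipid in both by reversed-phase HPLC. Light scattering cannot replace this, since size, polydispersity and zeta potential are much the same at either loading.

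4. Calculate percent loading as 100 × the drug concentration after dialysis / the concentration before extrusion, corrected for any volume change. If lipid recovery is good and drug recovery is low, loading was poor. If both fall together, you lost vesicles.

5. Work out well volumes from each batch's measured content, as poorly loaded batches can vary by as much as their mean. Include empty liposomes matched to that batch's lipid dose, and a free calcitriol series.

The percentages rest on limited work from one laboratory, so let your own assay overrule them, particularly if your cholesterol content or purification differs. Mineralisation takes weeks, so reassay the refrigerated stock along the way. Stable size and charge do not show that the drug has stayed inside.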